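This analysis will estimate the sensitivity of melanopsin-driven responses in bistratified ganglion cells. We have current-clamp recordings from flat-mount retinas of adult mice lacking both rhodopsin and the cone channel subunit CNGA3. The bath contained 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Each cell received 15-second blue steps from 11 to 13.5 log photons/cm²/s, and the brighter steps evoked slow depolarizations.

With functioning photoreceptors, this cocktail can spare OFF signaling, leaving a hyperpolarization and offset burst that population spiking may miss. Reports are mixed, so anyone using such retinas should compare voltage before and after adding the GluK1 antagonist ACET (1 μM). Our mice lack rod and cone phototransduction, so that signal cannot arise and ACET is unnecessary. We will treat the depolarizations as melanopsin-driven, subtract baseline from the lower voltage envelope over each step's last five seconds, and plot the difference against log intensity.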